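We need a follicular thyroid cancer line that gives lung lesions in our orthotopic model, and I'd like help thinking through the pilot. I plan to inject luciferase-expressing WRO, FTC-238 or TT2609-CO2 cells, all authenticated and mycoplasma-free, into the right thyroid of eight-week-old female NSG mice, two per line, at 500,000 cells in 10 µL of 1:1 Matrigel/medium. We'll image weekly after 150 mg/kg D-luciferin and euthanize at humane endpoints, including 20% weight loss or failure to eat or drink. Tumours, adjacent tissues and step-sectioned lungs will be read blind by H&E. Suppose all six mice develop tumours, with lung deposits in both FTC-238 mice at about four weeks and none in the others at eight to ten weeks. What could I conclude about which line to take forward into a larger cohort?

The first consideration is what the injection does besides placing cells. Ten microlitres is large for a mouse thyroid lobe, so some leakage is possible, and cells entering a vessel could seed the lungs directly. Matrigel gels at body temperature and limits escape, although it also encourages local growth. All three lines receive the same treatment, so accidental seeding would have to affect both FTC-238 mice and none of the other four. That is possible but less likely than a difference between lines. Early chest imaging in the next cohort would help if spontaneous spread is essential to the claim.

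The growing graft also presses on the trachea and oesophagus, which can force euthanasia before metastases appear. To produce a false ranking, this would have to remove the negative mice before they had a comparable opportunity to develop deposits. Here they lived eight to ten weeks, at least twice as long as the positive mice. Compression may hide still later spread, but spread that arrives after the humane endpoint is of no practical use in this model.

The label introduces little further doubt. Luciferase can provoke immune rejection, but NSG mice lack the necessary adaptive response, and all six tumours grew. A bright neck signal can obscure the chest, but the lung result rests on step-sectioned histology. Sectioning might miss a few tiny deposits, which would not reverse the ranking.

FTC-238 is the line to take forward, since it gave lung lesions in both mice and did so soonest. Plan for an endpoint at about four weeks, with close monitoring of breathing, feeding and weight. Two of two does not establish a near-complete metastasis rate, so allow for some negative animals. WRO and TT2609-CO2 should be described as giving no detected lung lesions under these conditions, which leaves open their ability to metastasise.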